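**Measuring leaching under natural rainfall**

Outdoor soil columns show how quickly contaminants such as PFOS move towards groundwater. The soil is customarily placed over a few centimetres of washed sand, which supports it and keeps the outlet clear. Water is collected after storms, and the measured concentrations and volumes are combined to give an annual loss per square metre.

Taken at face value, this loss can be far too low. Air-water interfaces in drained sand capture PFOS, postponing its arrival by around 65 mm of drainage per centimetre of bed. Multiply that figure by the proposed thickness before building. If the product exceeds about a tenth of expected drainage, thin or omit the bed. Because the figure is only good to within severalfold, check PFOS arrival against a conservative tracer under realistic unsaturated flow. At the end, extract the sand and its pore water, counting their PFOS as leached.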